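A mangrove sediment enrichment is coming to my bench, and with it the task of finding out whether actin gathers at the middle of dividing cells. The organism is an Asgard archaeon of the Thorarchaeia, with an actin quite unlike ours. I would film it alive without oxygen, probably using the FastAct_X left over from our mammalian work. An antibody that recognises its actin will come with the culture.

First I'll split one culture four ways: original FastAct, FastAct_X, SiR-actin and solvent only, all incubated and imaged alike. Success in mammals is a poor guide, since in living Ca. Lokiarchaeum ossiferum, another Asgard archaeon, FastAct labels actin and the other two scarcely do. My organism could rank them differently, and a poor choice would make actin seem absent.

I want signal above the solvent control that matches antibody staining of fixed cells. Failing that, I'll confirm actin with the antibody and vary concentration and incubation time. Of the probes that pass, I'll take whichever disturbs the cells least.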